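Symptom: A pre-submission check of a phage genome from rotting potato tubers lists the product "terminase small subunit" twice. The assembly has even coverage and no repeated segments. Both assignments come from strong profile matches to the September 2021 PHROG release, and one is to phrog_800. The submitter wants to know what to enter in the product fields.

Likely cause: The family is misnamed, which no match score can reveal. In Kuttervirus, phrog_800 appears to encode a deoxynucleoside kinase, although the evidence is only computational.

Fix: Keep the terminase name for the gene beside the large subunit. Search the other protein against pdb70 and inspect the adjacent genes. If it aligns with deoxynucleoside kinases over most of its length and lies among nucleotide metabolism genes, enter "putative deoxynucleoside kinase". Note the former name, release and evidence. If those checks disagree or reveal nothing, mark the function uncertain.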